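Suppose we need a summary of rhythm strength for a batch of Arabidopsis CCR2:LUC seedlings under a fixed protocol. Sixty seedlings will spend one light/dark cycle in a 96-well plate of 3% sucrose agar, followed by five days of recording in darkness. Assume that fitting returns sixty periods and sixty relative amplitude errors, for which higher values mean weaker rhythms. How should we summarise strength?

A stay before testing can change what an organism does afterwards. Warm rearing, for example, leaves nematodes largely unable to form big stress granules in the gonad core during later heating. In seedlings, extra cycles in wells delay and weaken rhythms, sometimes until they cannot be fitted. An average of successful fits then flatters the batch by omitting its poorest members.

That distortion requires missing fits, and here sixty seedlings yield sixty values. Any weakening belongs to the protocol being described and is already represented. Counting failures as 1 would give exactly the same answer, because there are none. Take the ordinary mean of the sixty errors, and report it with its standard deviation, the sample size and the protocol.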